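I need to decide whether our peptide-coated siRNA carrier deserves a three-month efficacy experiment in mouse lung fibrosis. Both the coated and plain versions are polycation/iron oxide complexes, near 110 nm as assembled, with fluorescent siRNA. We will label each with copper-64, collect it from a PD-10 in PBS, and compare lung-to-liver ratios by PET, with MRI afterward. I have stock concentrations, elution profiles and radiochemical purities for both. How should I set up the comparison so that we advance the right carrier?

The usual approach is to inject each column pool and advance whichever gives the higher lung-to-liver ratio. That could select the carrier that clumps more. Desalting into PBS can turn some electrostatic complexes into micron-scale aggregates, and trapping in lung capillaries would look like successful targeting. None of your present data would expose this. Compare filtered preparations, with doses matched after filtration.

1. Take both carriers through the whole preparation with nonradioactive copper. Measure size after labeling, after the column and after filtering. Each must finish as one population with a polydispersity index below about 0.3. If either approaches 200 nm on labeling, lower its chelator loading before attempting filtration.
2. Run those filtrates on agarose with and without heparin. Free siRNA should be visible only in the heparin lanes.
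3. For the radioactive batches, equilibrate each column with about 25 mL PBS, apply the reaction, and take 0.2 mL fractions. Keep about 1 mL from the shared peak of fluorescence and radioactivity.
4. Send each pool through its own sterile 0.22 µm PVDF filter. This step matters most to your decision, and it should cost only around a fifth of the particles.
5. Measure each filtrate against a calibration curve of the matching carrier. Also measure activity per milliliter and check purity by thin-layer chromatography. Stock values could overstate concentration about twentyfold, and the two carriers may suffer different losses.
6. Set each volume to dose per kilogram × body mass ÷ filtrate concentration. Make sure it is within your animal protocol and contains enough activity for PET and enough iron for MRI.
7. Scan both groups at the same times after injection, and compare their ratios.

Advance the coated carrier if it shows a convincing lung advantage under these conditions. The filtration evidence is limited to one platform, and its effect on organ uptake is inferred from the improvement in size, so verify recovery and size for both versions.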